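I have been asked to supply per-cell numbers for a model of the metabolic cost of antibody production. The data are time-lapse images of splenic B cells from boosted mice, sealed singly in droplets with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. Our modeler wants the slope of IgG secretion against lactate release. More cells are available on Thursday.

That slope depends on which cells remain measurable. With lactate mix present, many live B cells can destroy A647 fluorescence throughout their droplets, and bead-to-droplet ratios can hide it. On Thursday I will run cells with and without mix, scoring whole-droplet loss as 100 × (first intensity − lowest later intensity) / first intensity. Losses above the median plus three standard deviations of occupied, mix-free droplets mean IgG is unmeasurable, never zero. Dropping those cells preferentially removes high lactate producers, so I will report their fraction and state that my slope describes only the remainder.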